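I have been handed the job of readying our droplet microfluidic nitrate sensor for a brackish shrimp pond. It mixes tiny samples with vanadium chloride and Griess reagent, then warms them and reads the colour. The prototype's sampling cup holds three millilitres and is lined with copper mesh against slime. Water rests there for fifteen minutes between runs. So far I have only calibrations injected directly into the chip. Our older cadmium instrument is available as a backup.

That resting water worries me. Mesh can bring such a small volume to roughly 5–10 µM copper within minutes, and vanadium chemistry starts suffering near 2 µM. Vanadium turns Cu(II) into Cu(I), which hampers nitrate reduction and probably destroys the diazonium intermediate. I could lose around 20–40%, and direct injections would never show it.

Would the backup rescue me? Its tolerance of Cu(II) is tempting, but pond thiols and chloride may stabilise Cu(I) anyway. With cadmium I could be 20–90% low while clean standards looked fine. Moving the mesh to a close outer guard is also a gamble, since no safe distance is known, and masking agents are unproven.

I will build a plastic cup with a 0.45 µm polyethersulfone filter and establish the replacement interval at the pond. To assess the old cup, I will hold fresh pond water in each for fifteen minutes, covering the pond's salinities, and judge 100 × (copper cup/plastic cup − 1) against replicate spread. After installation, I will verify readings with bottles filled simultaneously, away from the sensor.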